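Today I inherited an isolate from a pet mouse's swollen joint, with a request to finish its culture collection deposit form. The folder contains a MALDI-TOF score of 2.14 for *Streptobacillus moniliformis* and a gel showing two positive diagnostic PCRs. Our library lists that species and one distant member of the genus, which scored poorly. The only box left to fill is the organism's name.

I can justify only "*Streptobacillus* sp." for now, with the presumptive species noted. Beating a distant entry says little about an absent sister. Something with roughly 90% genome identity could give this score and both bands, whatever its host.

I will get nearly full-length 16S, keeping the first 300 bases, and compare it with type strains. About 99.8% or better would be encouraging, whereas 98.5% could mean a sister.

Next I will align and join *groEL*, *recA* and *gyrB* for a bootstrapped maximum-likelihood tree with type strains and several verified isolates. Mine must sit inside the species cluster. If placement is unclear, I need reciprocal average nucleotide identity against the type strain, using the 95–96% boundary. Without a match, it stays "sp."

The original call may be right, since reports of this error are few and labs disagree. To check our system, I will add confirmed spectra and see whether the nearest relative separates by score and dendrogram.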